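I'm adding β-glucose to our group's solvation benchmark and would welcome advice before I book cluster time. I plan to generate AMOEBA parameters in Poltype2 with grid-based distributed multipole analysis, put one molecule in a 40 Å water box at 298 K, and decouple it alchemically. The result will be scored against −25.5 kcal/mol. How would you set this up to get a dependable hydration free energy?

Most people accept Poltype2's defaults, which multiply the hydroxyl oxygen quadrupoles by 0.7. In your workflow, that weakens glucose's interactions with water and leaves its hydration free energy roughly 4–5 kcal/mol less negative than your reference. Full gas-phase quadrupoles bring it to about 1 kcal/mol from that value.

First, confirm which factor your parameter file contains. If it is 0.7, make a copy and divide every quadrupole component on each hydroxyl oxygen by 0.7. Then run both files with the same box, windows and remaining parameters.

Stay with 0.7 if it already gives about −25 kcal/mol, or if 1.0 overshoots by several kcal/mol. State your reference in the benchmark, because −25.5 is customary but uncertain, and another derivation, near −18, would favour scaling. Anyone reusing the files above 0.5 mol/kg should compare diffusion with experiment, since full quadrupoles worsen the already slow diffusion in concentrated glucose.

If your two runs land near −20.5 and −26, enter the full-quadrupole model in the benchmark.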